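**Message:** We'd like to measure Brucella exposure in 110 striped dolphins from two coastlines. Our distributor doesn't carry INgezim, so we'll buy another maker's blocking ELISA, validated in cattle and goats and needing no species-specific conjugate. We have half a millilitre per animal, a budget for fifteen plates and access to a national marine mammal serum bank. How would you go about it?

**Reply:** Your kit reports how much binding is lost, and was tuned on samples unlike yours. Being able to accept a new sample doesn't make such a method accurate for it, since unrelated material that reduces binding is counted along with the target.

I therefore suspect you'd overstate exposure on both coasts. The INgezim kit falsely flags close to a quarter of negative dolphins at 1:5, and fewer at 1:10, probably because strong serum blocks nonspecifically or cross-reacts. It provisionally works at 1:20 with its 40% cut-off, and loses sensitivity by 1:40. Your kit's window could lie elsewhere.

Spend your first plates finding it. From the bank, request culture-confirmed dolphins and several dozen captive ones with negative earlier serology, no wild contact and no compatible clinical record. Test each in duplicate at 1:5, 1:10, 1:20 and 1:40, and plot the two groups' inhibition against your kit's threshold. You want the dilution that detects the most infected animals while giving no false positives. Confirm it on separate reference sera if any remain, then use it for both coastlines, reporting sensitivity and specificity with confidence intervals.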